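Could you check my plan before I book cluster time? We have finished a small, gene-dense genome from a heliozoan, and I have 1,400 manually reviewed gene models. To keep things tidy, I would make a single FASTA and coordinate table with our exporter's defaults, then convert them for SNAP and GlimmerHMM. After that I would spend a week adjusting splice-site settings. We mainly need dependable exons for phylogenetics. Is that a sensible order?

Most people share a default export because the exons are identical either way, but that also fixes the amount of flanking DNA, to which programs react differently. The customary kilobase can lower SNAP's exon sensitivity and specificity by as much as ten points or so, with little effect on GlimmerHMM's. Settle this before touching splice settings.

Put aside one chromosome for the final assessment and a further batch of genes for tuning. Make three exports of the rest, padded by 250, 500 and 1,000 bases per side, and check that the offsets are right and no genes vanish. Book six training runs, one per program and length.

Run each model over the chromosomes holding your tuning genes. Evaluate only between their start and stop codons, accepting an exon when both ends match. Retain the best export for each program. If you insist on one file, let the program that is more affected by length decide.

I expect SNAP to prefer 250, but that rests on slim evidence. Retrain on resampled genes to check the ranking, then use the reserved chromosome once.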